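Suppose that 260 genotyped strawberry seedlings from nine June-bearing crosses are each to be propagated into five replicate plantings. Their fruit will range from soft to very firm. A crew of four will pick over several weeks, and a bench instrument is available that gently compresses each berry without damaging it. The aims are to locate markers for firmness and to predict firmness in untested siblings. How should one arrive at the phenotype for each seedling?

Start with what goes into one observation:

observation = mean + genotype + date + block + assessor (if any) + residual.

Markers can explain only the genotype term, whose variance is Vg. After adjustment for the systematic effects, averaging r replicates reduces the residual variance Ve to Ve/r. The genetic share of the variance among genotype means is therefore

H² = Vg/(Vg + Ve/r).

An instrument removes the assessor term, but that does not ensure a large Vg relative to Ve. Nor does correlation between two methods ensure equal H², since they need share only part of their variation to correlate.

This matters in practice. In strawberry families of this range, trained assessors' skin and flesh scores reveal associations that a compression tester misses, although its readings differ among genotypes and correlate with the scores. The cause is unknown, and the evidence is too narrow to cover all populations and testers. The quantities must therefore be estimated locally, which leads to these steps.

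1. Train the crew on two common nine-point scales, with skin running from fragile to strong and flesh from soft to firm.

2. Take three ripe primary or secondary berries per plant, where available, in every planting. Measure them both ways that day, compressing first so that handling cannot alter the reading.

3. Record date and assessor, because people differ on skin even after training.

4. Fit each trait's mixed model, testing date, assessor and block by likelihood ratio. Calculate H² and retain adjusted genotype means, weighted by replication.

5. Since H² does not show how much the markers capture, train a genomic model on a random 80% of genotypes and correlate its predictions with the remaining means. Average over 100 splits.

If both methods do badly, examine replication and the actual spread of firmness. Otherwise, use skin and flesh scores as the primary phenotypes, with compression secondary unless it matches them in both heritability and prediction.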